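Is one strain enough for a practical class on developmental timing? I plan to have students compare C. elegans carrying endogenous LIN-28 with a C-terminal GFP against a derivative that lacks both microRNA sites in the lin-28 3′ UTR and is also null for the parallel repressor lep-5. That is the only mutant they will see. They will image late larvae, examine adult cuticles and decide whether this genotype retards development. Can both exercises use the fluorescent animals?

Whether C-terminal GFP hides the effects of excess LIN-28 depends on how large the excess is. Deleting the two microRNA sites alone raises late larval fluorescence four- to fivefold, yet those animals appear to develop normally, while untagged worms with that deletion are retarded. A class on the site deletion by itself would therefore need untagged animals for the cuticle exercise.

Your mutant also lacks lep-5, and that settles the matter. With both forms of repression gone, fluorescence rises nearly twentyfold, and development is just as severely retarded with GFP as without it. An untagged version would lead your students to the same answer.

Grow the mutant and its parent at one temperature. Have the students image the same cell type at the same larval stage, divide mutant fluorescence by parental fluorescence, and score the cuticles on coded slides. Their conclusion should name the combined genotype, since it does not extend to milder alleles. Go ahead and use the fluorescent animals for both exercises.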